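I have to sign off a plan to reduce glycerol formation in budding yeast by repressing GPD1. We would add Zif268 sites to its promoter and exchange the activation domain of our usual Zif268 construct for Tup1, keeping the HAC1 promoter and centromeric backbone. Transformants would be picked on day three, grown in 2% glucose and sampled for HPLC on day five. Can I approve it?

The schedule assumes that a familiar targeting module stays benign when its job changes from raising transcription to blocking it. Yet a module with a short target finds unplanned sites too, and blocking an essential gene at any one of them could arrest growth.

Nine bases are all that Zif268 reads, so Tup1 would probably reach much more than GPD1. We would miss the HPLC slot, and might conclude that our strain can't cope with making less glycerol.

I'm sending it back. Zif268–Tup1 can leave nothing to pick after more than a week at this very expression level, however well the activator grows. Changing to the Sin3 C-terminus has the same problem, and weaker expression is unproven. The revision should use TetR, which supports normal colony growth with either domain. I'll specify TetR, an SV40 nuclear localisation linker and Tup1, on the existing backbone, with four tet operators in the GPD1 promoter. Glycerol should be compared with that of the edited strain carrying empty vector.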